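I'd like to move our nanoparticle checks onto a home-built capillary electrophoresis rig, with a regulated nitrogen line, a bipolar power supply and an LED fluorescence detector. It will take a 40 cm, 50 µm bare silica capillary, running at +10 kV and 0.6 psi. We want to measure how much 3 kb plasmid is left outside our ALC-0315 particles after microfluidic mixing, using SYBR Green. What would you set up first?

Start with the polarity. At those settings, expect free plasmid to be buried in the particle peak on your rig too. Add a dynamic neutral coating to suppress electroosmotic flow, then use −10 kV with 0.6 psi to bring free DNA out first. This picture comes from a lone plasmid, judged by trace shape, so test plasmid, intact particles and two known spikes in both modes. Report a percentage only once a separate peak grows as expected and you have calibrated intact and fully disrupted aliquots against matrix-matched standards.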